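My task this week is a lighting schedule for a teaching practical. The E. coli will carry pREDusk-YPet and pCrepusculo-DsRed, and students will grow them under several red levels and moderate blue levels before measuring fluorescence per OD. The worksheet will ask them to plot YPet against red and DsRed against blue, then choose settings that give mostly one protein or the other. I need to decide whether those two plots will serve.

I would worry if the red circuit were pREDawn, because pCrepusculo's reporter then reads lower without red light than with it, and a single blue curve would mislead. Our plasmid is pREDusk, though. Paired with pCrepusculo at moderate blue intensities, it gives two reporters that each follow only their own color, so the two plots will serve. Both circuits are switched off by their light, which means red alone favors DsRed and blue alone favors YPet. I'll have the students subtract blanks, divide by OD and treat the channels as independent.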